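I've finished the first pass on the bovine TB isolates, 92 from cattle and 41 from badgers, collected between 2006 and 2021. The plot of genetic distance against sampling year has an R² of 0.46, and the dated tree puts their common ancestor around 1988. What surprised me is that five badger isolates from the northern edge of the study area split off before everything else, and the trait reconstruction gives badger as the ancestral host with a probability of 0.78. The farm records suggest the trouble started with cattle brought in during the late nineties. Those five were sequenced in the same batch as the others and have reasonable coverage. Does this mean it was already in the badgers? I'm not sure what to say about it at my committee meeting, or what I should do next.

It might have been, but your results don't establish that yet. A probability of 0.78 is modest support, and it probably rests on those five isolates, because trait reconstruction is sensitive to early branches and uneven sampling. They could equally represent a separate northern lineage, or spillover from cattle you never sampled. The 1988 date doesn't settle it either, since the common ancestor could have lived in a source herd elsewhere.

Their early split also depends on the root. If yours came from root-to-tip regression, as in TreeTime or ape's rtt, it may be misplaced, because regression ignores shared ancestry. In that case, refit with BactDating, treedater or LSD with root search on, so the root and dates are estimated together, and see whether the five still branch first.

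Another quick check is to rerun without the five and look at the 95% interval on the root date. If the remaining isolates trace back to the mid or late nineties, that fits the farm records, with the northern group as a separate story. If the ancestor stays clearly older, consider either earlier local infection or several imported strains.

The most informative next step is to add public genomes of the same genotype, especially from neighbouring areas and the region the cattle came from, plus an outgroup to check the root. If outside isolates fall between the five and the rest, separate introductions are likely. If your main group nests within the source region's diversity, that supports importation. Ask for older herd breakdown records and badger surveys from the north too, as these could show earlier infection directly.

Your R² is encouraging for M. bovis, though it doesn't validate the root. Confirm the signal with 10 to 20 date randomisations. Then repeat the host reconstruction on about ten subsamples balanced by host and, where possible, year. If badger remains favoured, try a structured coalescent model such as MASCOT, which is less sensitive to uneven sampling.

For the committee, bring the tree beside a map and say something like, "Five northern badger isolates form the earliest branches, which raises the possibility of infection predating the cattle purchases. Support for a badger origin is tentative, and I'm checking the root and testing whether these represent a separate introduction."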